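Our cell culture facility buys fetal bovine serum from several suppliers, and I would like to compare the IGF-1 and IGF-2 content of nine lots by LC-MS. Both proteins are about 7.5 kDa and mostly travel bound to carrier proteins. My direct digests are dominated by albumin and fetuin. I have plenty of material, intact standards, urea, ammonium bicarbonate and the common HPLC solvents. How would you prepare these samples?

The usual move is to loosen the carriers in buffered urea and then precipitate with a cautious 50% acetonitrile, but both the diluent and the percentage are wrong. Buffer salts make small proteins precipitate at lower solvent levels, erasing the gap between them and albumin. Urea may keep albumin soluble, and albumin needs about 60% to come down properly in any case. Use only water as the diluent, and let acetonitrile do the partial unfolding.

For each lot, pipette 200 µL of serum into 200 µL of pure water and mix in 600 µL of acetonitrile. Bath-sonicate the mixture for 10 minutes at 20 °C, then centrifuge at 12,000 × g for another 10 minutes. Recover the supernatant, dry it in a vacuum concentrator, and digest it as you normally would. Going up to 80% is unlikely to buy any further depletion.

Before comparing suppliers, make two checks. The case against salt is qualitative and concerns phosphate and PBS, so bicarbonate is suspect rather than proven harmful. Release from your particular carriers also needs confirming.

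First, find the working range at this dilution. Set up six tubes spanning 45% to 70% in five-point steps, calculating acetonitrile as the aqueous volume times f/(1 − f), where f is the final fraction. Run every pellet and supernatant on a stained gel, and immunoblot separately for each IGF. You want the lowest percentage with albumin in the pellet and both targets above it. Should no tube achieve that, repeat with more water.

Second, measure what you lose. Add intact standards to serum at the start and, in parallel, to supernatant at the end, then compare the signal increases. Heavy peptides added at digestion would miss these losses. Do this in replicate for each IGF and in several lots, so that uneven extraction is not mistaken for a difference between suppliers.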